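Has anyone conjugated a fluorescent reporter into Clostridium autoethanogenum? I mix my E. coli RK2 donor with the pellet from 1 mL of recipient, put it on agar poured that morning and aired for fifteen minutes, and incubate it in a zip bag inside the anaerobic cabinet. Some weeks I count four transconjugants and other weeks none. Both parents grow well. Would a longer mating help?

I'd remove water and add cells first. Fifteen minutes barely dries agar, and your bag preserves the moisture, which probably prevents close contact however long you wait. Your small pellet also offers few chances for a rare event.

Give unsealed, inverted plates one or two days at 37 °C, then deoxygenate them. Concentrate 40 mL of each parent into about 100 µL altogether, spread it, and let it dry right down overnight without bagging.

This advice comes from limited evidence in C. ljungdahlii, so check your species by splitting one mixture across fresh and dried agar.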